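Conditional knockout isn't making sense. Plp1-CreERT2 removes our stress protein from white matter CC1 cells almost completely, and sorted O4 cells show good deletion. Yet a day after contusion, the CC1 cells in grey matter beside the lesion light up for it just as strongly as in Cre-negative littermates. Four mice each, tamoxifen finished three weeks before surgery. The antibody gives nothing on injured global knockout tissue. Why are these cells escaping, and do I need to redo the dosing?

I wouldn't redo the dosing yet. My best bet is that those cells are neurons, so Plp1-CreERT2 never targeted them. Your white matter and O4 results show that tamoxifen worked, and the global knockout shows that the stress protein signal is real. The weak link is relying on CC1 for identity in injured grey matter. By a day after contusion, neurons near the lesion can become CC1-positive, even though the marker still works in white matter and shams. Their share of CC1 cells is uncertain, so measure it in your sections.

These are the possibilities, likeliest first:

- They are injured neurons or, less likely, reactive astrocytes. CC1 can label both, and damaged neurons also take up leaked mouse IgG, which an anti-mouse secondary detects. The fix is to require Sox10 or Olig2 alongside CC1, preferably Sox10 because some astrocytes express Olig2.
- They are grey matter oligodendrocytes that recombined poorly, which a bulk O4 sort could hide. This is the only case where more tamoxifen might help.
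- They are new oligodendrocytes made from unrecombined precursors since dosing. Three weeks allows some, but they should be a minority, and a shorter gap of 10 to 14 days would reduce them.

Using spare sections from both genotypes, stain for your protein, CC1 and Sox10, with DAPI. On neighbouring sections, replace Sox10 with NeuN or Sox9, and include an injured section with CC1 omitted. That control checks for leaked IgG, but a clean result doesn't rule out neurons. Use confocal stacks and inspect single planes, because satellite oligodendrocytes sit so tightly against neurons that projections merge their signals. NeuN can fade after injury, so fluorescent Nissl is a useful backup. You can also get a hint from your existing images today, as large cells with big, pale nuclei are probably neurons.

If the cells are Sox10-negative, your knockout is fine. Rescore the percentage of Sox10/CC1 double-positive cells expressing the protein, per mouse, keeping grey and white matter separate. If the CC1 channel lights up without its primary, switch to rabbit anti-ASPA or directly conjugated CC1, which still needs Sox10 alongside it.

If they are Sox10-positive, check grey matter recombination with an in situ probe against the floxed exon, or give EdU between tamoxifen and injury in a small pilot to identify newly generated cells.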